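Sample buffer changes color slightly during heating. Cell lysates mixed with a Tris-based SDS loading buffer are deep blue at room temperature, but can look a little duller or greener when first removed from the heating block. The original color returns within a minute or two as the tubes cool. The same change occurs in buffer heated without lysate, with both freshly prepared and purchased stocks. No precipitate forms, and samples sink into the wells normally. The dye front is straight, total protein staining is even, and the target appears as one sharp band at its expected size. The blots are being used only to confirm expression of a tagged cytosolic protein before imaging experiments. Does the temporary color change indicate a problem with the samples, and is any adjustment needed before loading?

No, your samples are fine, and you can load them without any adjustment.

The pH of Tris falls as it warms, by roughly 0.02 to 0.03 units per degree, so a buffer set to pH 6.8 at room temperature becomes considerably more acidic at 95 °C. That brings it toward the range where bromophenol blue starts turning from blue through green to yellow. Cooling restores the pH and the color. Seeing the same change without lysate, in both fresh and purchased buffer, fits that explanation, and your sharp band at the expected size is what you need to confirm expression.

Keep to your usual heating, typically five minutes at 95 °C or ten at 70 °C, then cool the tubes, spin briefly to collect the condensation and load.

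The color would only need attention if a sample stayed green or yellow at room temperature, which usually means acid carryover, for example after TCA precipitation. Adding 1 M Tris base about half a microliter at a time until it turns blue fixes that. Yours recover by themselves, so go ahead with the imaging.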